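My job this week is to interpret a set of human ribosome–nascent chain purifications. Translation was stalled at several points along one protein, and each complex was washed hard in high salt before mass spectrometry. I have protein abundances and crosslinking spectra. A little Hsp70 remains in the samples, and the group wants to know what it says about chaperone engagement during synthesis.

My instinct is to call it a minimum, but high salt can also create binding sites by removing the 40S. Possibly none of this Hsp70 is on the chain.

First I'll divide each protein's iBAQ abundance by the large-subunit mean and look for 40S depletion. Next I'll compare Hsp70 across lengths. Most importantly, I'll search its crosslinks against every ribosomal protein as well as the chain. Flat occupancy with only ribosomal contacts means probable background, provided the chain crosslinks to something else. Engagement in cells would remain open, needing a gentler preparation.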